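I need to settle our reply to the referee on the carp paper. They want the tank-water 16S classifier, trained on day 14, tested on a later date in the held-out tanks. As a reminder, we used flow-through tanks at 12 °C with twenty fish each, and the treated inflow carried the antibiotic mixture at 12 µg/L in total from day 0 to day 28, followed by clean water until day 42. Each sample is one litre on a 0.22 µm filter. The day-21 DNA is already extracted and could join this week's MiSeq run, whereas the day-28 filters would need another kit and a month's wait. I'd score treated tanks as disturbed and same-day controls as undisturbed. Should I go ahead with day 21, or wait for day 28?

The referee wants a later date in tanks the classifier hasn't seen, and day 21 meets both conditions. What I need to check is whether your labels still hold then, and whether day 28 would offer anything materially better.

The treated inflow runs until day 28, so on day 21 those tanks are still exposed. Flow-through keeps replacing the antibiotics, which makes decay of the dose a minor concern, and the clean water that could blur the disturbed label hasn't started. The community might adapt or drift between days 14 and 21, but whether the classifier survives that is exactly what the test should reveal. Fish, feed and wall biofilms also shed bacteria and give each tank its own signature. Holding out whole tanks stops the model from succeeding by recognising them, and same-day controls account for changes shared across the system.

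The antibiotics can act directly on bacteria in the water as well as on those in the fish. That limits any claim about the carp's own microbiota, but it applies equally on day 28, and yours is a tank-water classifier. Could the drugs interfere with the assay itself? A litre contains at most about 12 µg, most of which should pass through the filter, with extraction removing more, so PCR inhibition is implausible. A new MiSeq run could shift the profiles somewhat, but treated and control samples will share it, and day 28 would need a new run too, along with a different extraction kit batch.

That leaves a two-week gap instead of one as the only real gain from waiting. It would be a somewhat harder test, but it is still within the exposure period, and the referee, as you describe the request, set no minimum interval.

Go ahead with day 21, using the frozen day-14 classifier and your proposed labels, and describe it as validation in held-out tanks one week later under continuing exposure. I'm confident that answers the request.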